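Five adjacent Cas9 nicking sites break replicating DNA in frog egg extract more efficiently than one, yet completed repair can become undetectable, probably because bound enzyme obstructs it. The system then seems incapable of a repair it can perform.

In yeast, nicking both flanks of a repeated gene adds copies. Two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks defeat repair. In both cases, intensifying the trigger reduces the finished product.

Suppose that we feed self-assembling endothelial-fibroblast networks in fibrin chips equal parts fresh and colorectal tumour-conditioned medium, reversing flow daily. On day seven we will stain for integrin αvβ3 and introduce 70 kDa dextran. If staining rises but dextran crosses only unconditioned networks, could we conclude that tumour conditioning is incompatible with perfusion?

Only one strong stimulus is tested, and useful output often peaks at a weaker one. Conditioned medium corresponds to nicking, integrin to breakage, and open vessels to successful repair, although no mechanism is shared. We might therefore discard a workable model.

Qualitative experience with one colorectal line shows that half or more makes perfusion unreliable, even as the marker climbs, while one-third gives tortuous, perfusable vessels. Repeat with one-third from 48 hours, having withdrawn supplemental VEGF and FGF at 24. Pilot continued supplementation too, with and without conditioning, and select the dose by dextran passage.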